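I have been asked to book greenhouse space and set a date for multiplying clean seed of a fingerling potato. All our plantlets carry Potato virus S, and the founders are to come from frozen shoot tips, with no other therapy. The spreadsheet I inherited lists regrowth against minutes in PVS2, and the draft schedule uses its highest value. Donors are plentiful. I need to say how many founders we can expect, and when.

High regrowth figures arise when PVS2 shields many cells from freezing, probably including infected ones, so this schedule would likely multiply infected founders. Brief exposure, moderate overexposure or an unfrozen soak won't fix that. I must prolong exposure until just 3–5% of frozen tips form shoots, piloting 120, 135 and 150 minutes at 22°C. I'll provisionally budget one founder per 60 tips and freeze well over 180. That yield is poorly established, so multiplication waits for negative RT-qPCR results at three months and after three more in the greenhouse.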